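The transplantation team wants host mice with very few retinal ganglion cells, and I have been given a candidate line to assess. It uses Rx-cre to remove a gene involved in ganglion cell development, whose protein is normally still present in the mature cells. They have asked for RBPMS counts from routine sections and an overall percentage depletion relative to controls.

Depletion may depend on where I look. Rx-cre can spare patches of cells outside a fully deleted nasal zone, so routine dorsoventral sections might make me reject a useful host. I will mark the eyes in place, note left or right, and prepare wholemounts. Since that geography is not well established, I will map the target protein first. Then I will compare each quadrant with its control counterpart, reporting nasal depletion separately. Co-staining RBPMS cells for the protein will tell me whether they escaped Cre or can manage without the gene.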